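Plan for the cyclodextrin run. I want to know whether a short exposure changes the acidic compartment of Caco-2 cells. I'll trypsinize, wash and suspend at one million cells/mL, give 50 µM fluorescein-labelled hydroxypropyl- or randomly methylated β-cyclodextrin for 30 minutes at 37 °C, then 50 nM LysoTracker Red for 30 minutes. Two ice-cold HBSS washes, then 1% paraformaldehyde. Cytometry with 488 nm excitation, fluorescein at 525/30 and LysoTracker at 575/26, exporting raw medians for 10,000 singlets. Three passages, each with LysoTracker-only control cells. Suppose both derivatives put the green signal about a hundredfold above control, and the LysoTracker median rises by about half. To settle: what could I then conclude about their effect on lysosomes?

Reading raw LysoTracker medians works for cells in which nothing else shines appreciably in that detector. These cells, though, carry fluorescein, whose emission tail extends into 575/26, while 488 nm excites LysoTracker Red poorly.

How much spillover would I need? If green autofluorescence is one unit, treated cells have a hundred. At comparable detector gains, roughly ten to twenty could appear at 575 nm. That explains the entire rise if the control LysoTracker signal is twenty to forty units, which is quite plausible. LysoTracker-only controls cannot reveal this, and it would recur in every passage.

I also note that LysoTracker relies on a live cell's pH gradient, which fixation dissipates. Any dye lost makes the spillover proportionally larger.

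So I could conclude that both labelled cyclodextrins associate with the cells, but nothing yet about lysosomes. The rise is likely to be largely fluorescein spillover, and could even hide a decrease. I would run each labelled derivative without LysoTracker, plus unstained cells, and compensate before taking medians. Better still, I would read live cells with 561 nm excitation, or repeat with unlabelled cyclodextrins.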